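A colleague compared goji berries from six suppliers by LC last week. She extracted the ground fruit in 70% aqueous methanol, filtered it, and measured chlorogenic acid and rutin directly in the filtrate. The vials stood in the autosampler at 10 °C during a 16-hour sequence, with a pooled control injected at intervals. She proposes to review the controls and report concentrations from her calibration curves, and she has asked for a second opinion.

Peak areas reflect what is still dissolved when the needle samples each vial. Cooling can therefore cause low readings for very apolar carotenoid esters, such as goji's zeaxanthin dipalmitate, which probably crystallizes while waiting and is better held at 20 °C. Her analytes, however, are polar phenolics in aqueous methanol, and they remain soluble at 10 °C. Her tray setting was appropriate and needs no change. She should review the pooled controls as usual, read the concentrations from her curves, and report the supplier comparison.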